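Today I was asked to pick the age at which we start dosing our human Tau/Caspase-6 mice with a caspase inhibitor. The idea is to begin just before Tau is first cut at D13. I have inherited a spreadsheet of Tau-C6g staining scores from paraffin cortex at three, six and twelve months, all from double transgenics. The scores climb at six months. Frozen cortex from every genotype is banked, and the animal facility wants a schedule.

My start date would rest on those scores meaning cleavage, and I can't assume they do. Tau-C6g labels paraffin mouse brain even where its epitope is absent, so I might be timing treatment to an unrelated antigen.

I need denaturing blots first. I'll load 20 µg of lysate per lane at each age, including wild-type and Tau-only animals. My standard will be 200 ng of recombinant human Tau cut with 330 ng of active Caspase-6 for one and four hours at 37°C, and I'll titrate the antibody until it detects that while ignoring uncut Tau. I'll also digest 100 µg of heat-cleared, acetone-precipitated protein from Tau-only brain to check sensitivity.

I'll accept a Tau-sized band only if wild-type and uncut lanes lack it, and link it to Caspase-6 only if it exceeds Tau-only levels.

A blank at three months won't mean cleavage hasn't begun. The antibody can overlook cleaved brain Tau, and the blot is unproven in vivo. If everything is blank, I'll report onset as unknown and justify the schedule on other grounds.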